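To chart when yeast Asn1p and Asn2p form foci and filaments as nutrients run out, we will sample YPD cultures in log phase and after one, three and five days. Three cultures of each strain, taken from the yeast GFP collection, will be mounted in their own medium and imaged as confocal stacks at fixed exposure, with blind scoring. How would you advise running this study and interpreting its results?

Run the study as planned. It should give a sound time course of assembly for both proteins. Expect mostly diffuse cytoplasmic fluorescence in log phase, with foci and short filaments becoming more common as the cultures pass the diauxic shift and approach stationary phase.

Mounting cells in their own medium is important because fresh glucose can disperse starvation-induced assemblies within minutes, while washing into buffer can induce them. Image promptly after mounting, start cultures at the same density, and grow the log-phase samples for several doublings so that structures from the inoculum have cleared. Choose an exposure that does not saturate bright foci, and take stacks through the whole cell.

Could GFP itself be driving assembly? The collection's GFP dimerises weakly, at roughly 100 micromolar, well above the roughly micromolar levels expected for these enzymes under their own promoters. It might stabilise a structure that has already formed, but the same tag is present at every time point. A shift from diffuse to assembled protein therefore still reflects a change in the cells as the culture ages, which is what you want to chart.

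Define foci and filaments by shape before scoring, then count roughly 200 intact cells per culture at each time. Report the percentage with each structure, showing all three cultures and treating the culture as the replicate. Record optical density alongside, so that the strains can be compared by growth stage as well as by day.

A reproducible rise would mean that the tagged enzyme redistributes into assemblies as nutrients run down, with onset located to the interval between two samples. Similar curves for Asn1p and Asn2p would indicate that they respond on a similar schedule, while a consistent offset would indicate that one forms visible structures earlier.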